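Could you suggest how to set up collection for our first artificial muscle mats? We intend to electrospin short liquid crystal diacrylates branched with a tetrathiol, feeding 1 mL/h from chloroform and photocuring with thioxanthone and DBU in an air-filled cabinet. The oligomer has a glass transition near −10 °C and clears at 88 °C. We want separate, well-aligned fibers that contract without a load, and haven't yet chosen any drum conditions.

Begin with what makes the fibers solid. Yours remain fluid after the solvent leaves, so their form depends on a chemical change finishing in time. With any material like that, you can either slow the deterioration or hurry the chemistry, and a temperature chosen for one works against the other.

For you, deterioration means neighboring fibers coalescing and mesogens losing their orientation, while the chemistry is a radical cure struggling against oxygen. A drum kept cool to protect the fibers may leave them ungelled for longer, costing you the alignment that load-free contraction needs.

Design for rapid gelation and start warm. With these oligomers, collection at about 50 °C can give cleaner fibers and stronger alignment than unheated collection. Faster curing is the likely explanation, though the evidence is slight and the best temperature isn't known.

Aim an infrared lamp at the drum to reach that surface temperature, which leaves a good margin below your clearing point. Keep the cabinet around 26 °C, run the surface at 8 m/s, and supply 365 nm light at 0.4 W/cm². Use 8–16% thioxanthone and 12–20% DBU by oligomer mass. Confirm the choice against an unheated run, washing both mats in dichloromethane before electron and polarized microscopy.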